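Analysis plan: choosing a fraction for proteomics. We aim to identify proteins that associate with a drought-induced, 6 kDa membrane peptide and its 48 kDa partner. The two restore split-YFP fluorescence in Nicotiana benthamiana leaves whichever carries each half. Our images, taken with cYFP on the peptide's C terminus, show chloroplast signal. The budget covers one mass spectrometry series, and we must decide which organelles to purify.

Purification will wait until localization is checked. Either fragment can obstruct a small protein's targeting signal while still fluorescing, so our images could omit a compartment that proteomics would then never sample.

First, and most importantly, we will image both reciprocal pairings against plastid, mitochondrial and peroxisomal markers, giving six mixes plus negative and single-fluorophore controls. We will repeat this with the peptide tagged at its N terminus. Strains will start at OD600 0.1 each, with live imaging at three days, followed by titration because abundance can alter localization.

Each configuration will be scored separately in about ten regions, across three experiments, using Pearson and thresholded Manders coefficients with Costes randomization. Each protein will also be imaged alone with full-length YFP.

If all configurations show only chloroplasts, we will purify those. Any other organelle reproducibly labeled at low expression remains a candidate, even if only one pairing reveals it. Immunolocalization of untagged peptide will then guide the choice. How often tags conceal compartments is unknown, so we will check before spending.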